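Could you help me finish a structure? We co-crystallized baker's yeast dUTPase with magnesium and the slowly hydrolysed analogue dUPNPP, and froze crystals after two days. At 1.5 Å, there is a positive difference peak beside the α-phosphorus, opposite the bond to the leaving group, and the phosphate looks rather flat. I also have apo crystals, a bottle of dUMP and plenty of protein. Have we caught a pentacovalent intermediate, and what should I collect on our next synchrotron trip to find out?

First test whether substrate plus product explains the peak. The outcome depends most on your product reference, which should come from the same co-crystals, aged until hydrolysis finishes.

In-line attack inverts the phosphorus and leaves the new oxygen on the attack axis. Product formed in place can keep that pose even without ordered magnesium or leaving group. Added dUMP can settle into a relaxed pose that leaves the oxygen site empty, so a mixture built from it would miss your peak and falsely favour an intermediate.

1. Repeat the co-crystallization exactly and let the drops age. Add no fresh analogue, which can keep substrate in the site.
2. Assay drops or use phosphorus-31 NMR to estimate the first-order rate constant k. Allow about 3/k for 95% conversion. Freeze several ages, because crystal and solution rates may differ.
3. Confirm completion independently of the mixture fit. The β- and γ-phosphates should disappear from omit maps while the monophosphate stays clear. Check phosphorus anomalous differences if measurable.
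4. Starting from a ligand-free model, build the phosphate into omit density without imposing a published pose. Repeat this for several crystals.
5. Soak dUMP into your apo crystals. Superpose both references on the two-day structure and see which puts an oxygen in the peak.
6. Refine substrate at occupancy q and aged product at 1 − q, keeping both tetrahedral. Estimate q from the leaving group, provided it departs after cleavage.

A pentacovalent model may fit equally well, and two opposite tetrahedra can average to a flat shape. Look therefore for the signs of a mixture: leaving-group density weaker than the α-phosphate, inflated leaving-group B-factors at full occupancy, and fading density for the attacking water.

The evidence for differing poses comes from one enzyme, and your product may relax or leave before collection. If both references agree, use either.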